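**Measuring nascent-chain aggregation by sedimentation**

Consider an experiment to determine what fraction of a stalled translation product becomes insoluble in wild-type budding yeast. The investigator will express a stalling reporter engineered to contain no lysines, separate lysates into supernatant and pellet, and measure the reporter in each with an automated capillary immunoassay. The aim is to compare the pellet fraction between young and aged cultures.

The result depends first on whether the reporter forms detectable aggregates at all. Removing lysines protects stalled chains from ubiquitylation by Ltn1 and allows Rqc2 to add CAT tails. However, lysine-free GFP stalled at twelve rare arginine codons gains tails while showing no aggregates on blots of plain extracts. Changing the instrument cannot be assumed to supply the missing signal.

A lysine-free Protein A ZZ domain stalled on a ribozyme-cleaved mRNA does give an aggregate-like smear. The evidence is limited and rests on gel migration, so its behavior in a sedimentation assay needs checking. The cause of the difference is unknown. GFP may be too scarce once its lysines are removed, but stall trigger and HA tag number also differ. It is therefore sensible to reproduce the whole design.

Place three HA copies at the N terminus of ZZ, replace every lysine with arginine using yeast-preferred codons, and keep the junctions lysine-free. Follow with a hammerhead ribozyme and in-frame GFP, without an intervening stop codon.

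Validate it on a conventional blot. Clear lysates for five minutes at 1,000 g, boil in SDS and transfer up to the wells. Expect a tail smear just above the monomer position and a much slower smear, with no clear monomer band. A discrete full-length fusion is not an aggregate. Run lysine-containing and stop-before-stall controls in wild-type and rqc2Δ cells. Include an ordinary reporter in ltn1Δ cells, and repair extraction or transfer if it shows no aggregates.

Next, spin the gently cleared lysate at 16,000 g, which pellets aggregates. Calculate pellet signal divided by pellet plus supernatant signal, using equivalent shares of each, and check that the capillary instrument detects the material seen on the blot.

Compare young and aged cultures only once the reporter gives a smear near the wells, and a corresponding pellet signal, that disappear without RQC2.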